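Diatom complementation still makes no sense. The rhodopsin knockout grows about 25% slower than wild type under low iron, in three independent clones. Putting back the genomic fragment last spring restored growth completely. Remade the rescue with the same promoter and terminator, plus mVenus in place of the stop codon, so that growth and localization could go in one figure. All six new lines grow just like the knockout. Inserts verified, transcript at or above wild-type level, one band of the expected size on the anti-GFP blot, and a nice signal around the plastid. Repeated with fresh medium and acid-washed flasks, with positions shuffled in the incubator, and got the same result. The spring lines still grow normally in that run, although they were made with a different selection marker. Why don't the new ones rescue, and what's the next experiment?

The likeliest explanation is that mVenus on the C terminus stops the rhodopsin working. A direct fusion there can abolish pumping in an otherwise active rhodopsin, although many tolerate it. The transcript, band and fluorescence show that the fusion is made, but none shows that it functions. The tag could disturb oligomerization or a partner interaction, or leave the protein in the wrong one of the four plastid membranes, which would still look like a signal around the plastid. Six lines failing alike argues against insertion effects, and the spring lines clear the growth conditions.

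The other real candidate is the marker, since I changed that too. Its expression, or the antibiotic if it was in the assay or precultures, could cost growth under low iron. Landing exactly on the knockout rate would be a coincidence, though.

Next I'll transform the same knockout with the untagged fragment and the tagged version, both in the new backbone, plus the empty vector. I'll compare at least three lines each with wild type and the spring rescue, without antibiotic, in low and replete iron, measuring exponential growth rates after acclimation. If only the untagged version rescues, it's the tag. If neither does, the marker or backbone is implicated, and I'll put the fusion in the spring vector. While those grow, I can retest the existing lines off antibiotic and confirm that both rounds used the same parent clone.

If it's the tag, I can't count on swapping to HA, since even a small C-terminal epitope can suppress pumping. I'll try separating mVenus from the rhodopsin with a flexible linker of 15 to 20 residues or the Kir2.1 trafficking signal. That signal can restore a fusion's photocurrent in oocytes, but whether by spacing or trafficking is unclear, so either version must prove itself by rescuing growth in the diatom. A plain N-terminal fusion would risk blocking plastid targeting. The fallback is an antibody against the native protein, with the knockout as the negative control. A 2A-linked reporter would mark expressing cells but tell me nothing about location, and placed downstream it still leaves a peptide on the C terminus.

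The spring rescue still supports the growth result, so that can go in the figure now, and I'll keep using untagged lines for growth. The mVenus localization stays provisional until a version that rescues, or the native protein, shows the same pattern.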